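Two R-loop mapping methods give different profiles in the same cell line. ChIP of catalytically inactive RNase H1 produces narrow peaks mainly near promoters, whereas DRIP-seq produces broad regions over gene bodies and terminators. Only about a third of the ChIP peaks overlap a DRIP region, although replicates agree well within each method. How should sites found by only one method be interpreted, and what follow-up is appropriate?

Treat sites found by only one method as candidates, since good replicates also reproduce each method's biases. Much of this disagreement is expected.

Inactive RNase H1 reports hybrids accessible to the enzyme in cells and favours short, dynamic ones at paused promoters. These may collapse during DRIP extraction, which is done without fixation, so good DRIP signal elsewhere doesn't show that a ChIP-only site lacks hybrids. Some peaks could still reflect open chromatin background or stabilisation by the mutant. DRIP favours long, stable hybrids, including those inaccessible to RNase H1, but fragment size broadens its signal and S9.6 also binds double-stranded RNA.

First, compare coverage at the discordant sites without peak thresholds, allowing for restriction fragment boundaries, and check for nascent transcription. Then test about ten sites from each class by qPCR, alongside shared and negative sites. DRIP signal should disappear with RNase H pretreatment and survive RNase III. ChIP signal should be lost with a hybrid-binding mutant expressed at the same level. Both should fall after transcription inhibition. Running DRIP in cells with and without inactive RNase H1 tests for stabilisation.

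For sites central to your conclusions, use non-denaturing bisulfite sequencing to look for an RNase H-sensitive displaced strand, remembering that it can also miss short or fragile loops. Report shared sites as highest confidence and those passing only their own controls as method-specific.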